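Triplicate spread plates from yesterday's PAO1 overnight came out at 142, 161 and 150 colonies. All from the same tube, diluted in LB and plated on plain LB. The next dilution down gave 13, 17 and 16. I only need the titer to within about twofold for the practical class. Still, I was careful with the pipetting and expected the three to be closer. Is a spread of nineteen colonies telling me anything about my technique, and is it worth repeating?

Your technique looks fine, and there is no need to repeat it. Even with perfect pipetting, the number of cells landing in each aliquot varies by chance, with a standard deviation of about the square root of the count. Your mean is 151, so you'd expect a standard deviation of about 12, and yours is 9.5. A range of nineteen across three plates is entirely typical.

The next dilution agrees as well. It averages 15.3 colonies, almost exactly a tenth of 151, which suggests that step was well mixed and accurately pipetted.

Use 151 for the titer, multiplying by the dilution factor and dividing by the volume plated in mL. If you spread 100 µL of the millionfold dilution, for example, that is 1.5 billion CFU/mL. With 453 colonies counted, the counting uncertainty is roughly 10% at 95% confidence, far inside the twofold you need.

If the class is some days away, grow a fresh overnight the same way rather than storing this tube, and it should give a similar titer. Your counts would also make a good example of Poisson variation for the students.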